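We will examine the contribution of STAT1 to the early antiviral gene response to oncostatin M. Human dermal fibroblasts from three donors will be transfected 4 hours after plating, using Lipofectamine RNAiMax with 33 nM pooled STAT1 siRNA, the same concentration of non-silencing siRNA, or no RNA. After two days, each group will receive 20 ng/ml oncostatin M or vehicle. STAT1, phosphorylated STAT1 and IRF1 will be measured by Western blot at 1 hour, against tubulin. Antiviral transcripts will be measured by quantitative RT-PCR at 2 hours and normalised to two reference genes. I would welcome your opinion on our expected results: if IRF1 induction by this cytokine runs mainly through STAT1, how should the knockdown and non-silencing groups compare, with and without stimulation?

Oncostatin M also signals strongly through STAT3, so one might ask whether the knockdown could weaken the whole response. That would require the siRNAs to silence STAT3 or a shared upstream component substantially. Related proteins need not share siRNA target sequences, pooling dilutes each duplex's off-target effects, and the matched non-silencing group controls for transfection itself. Loss of STAT1 also tends to preserve or enhance STAT3 signalling. I see no reason for this concern to alter your prediction.

With vehicle, both groups should show little phosphorylated STAT1 and low IRF1, while total STAT1 should be markedly reduced in the knockdown. With oncostatin M, non-silencing cells should resemble the no-RNA group, showing strong STAT1 phosphorylation and increased IRF1 at 1 hour. Knockdown cells should show much less of both, with tubulin unchanged. At 2 hours, induction of IRF1 mRNA and other STAT1-dependent antiviral transcripts should be similarly blunted in each donor. Some residual induction is expected because knockdown is incomplete, and it would be consistent with STAT1 being the main route.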